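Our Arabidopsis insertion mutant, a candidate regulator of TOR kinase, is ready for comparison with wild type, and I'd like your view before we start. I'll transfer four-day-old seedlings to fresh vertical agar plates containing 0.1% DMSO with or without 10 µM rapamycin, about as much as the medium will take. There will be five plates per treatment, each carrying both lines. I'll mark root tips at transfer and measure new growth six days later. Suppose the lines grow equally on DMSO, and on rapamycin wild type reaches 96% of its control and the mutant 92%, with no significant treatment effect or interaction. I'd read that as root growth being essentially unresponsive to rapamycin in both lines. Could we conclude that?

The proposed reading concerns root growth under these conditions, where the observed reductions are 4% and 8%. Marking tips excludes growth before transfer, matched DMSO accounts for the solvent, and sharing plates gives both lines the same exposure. A single total, however, represents sensitivity only if the drug acts steadily, so the issue is whether it does so for six days. Rapamycin is supplied once, near the limit of what the medium holds. If it acted for only one day, inhibition of about 25% in wild type and 50% in the mutant would produce totals near 96% and 92%. Young roots accelerate, which would dilute an early effect further.

The arithmetic shows that a response could be hidden, but cannot show that one occurs. That knowledge is empirical: on agar, inhibition by about 10 µM rapamycin can disappear within one or two days. The evidence is narrow, and precipitation is a suggested cause only, so the time course needs establishing on these plates.

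Root tips should be marked at transfer and every 24 hours, and each day's increment divided by that of the same line on DMSO that day. A ratio that starts low and returns towards one would reveal fading. The lines should be compared over the first two days, with plates as the replicates.

The supposed totals would show little net change over six days, without establishing that either line is unresponsive or that the two respond alike.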